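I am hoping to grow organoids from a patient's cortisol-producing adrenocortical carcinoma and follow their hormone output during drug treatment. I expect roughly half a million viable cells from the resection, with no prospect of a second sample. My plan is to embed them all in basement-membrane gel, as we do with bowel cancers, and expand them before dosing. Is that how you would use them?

I would commit only half to the gel. Cells from normal adult human adrenal cortex grow adherently in Matrigel and are largely lost on passaging, while in suspension they form cortisol-secreting organoids that expand well until about passage three. Whether tumour-derived cells behave alike is untested, so neither format deserves your entire sample. Embed 250,000 cells in Matrigel and seed 250,000 without matrix on low-adhesion plates, keeping the medium identical. Passage both once, count the viable NR5A1-positive cells recovered, and take the higher-yielding culture forward for drug treatment.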